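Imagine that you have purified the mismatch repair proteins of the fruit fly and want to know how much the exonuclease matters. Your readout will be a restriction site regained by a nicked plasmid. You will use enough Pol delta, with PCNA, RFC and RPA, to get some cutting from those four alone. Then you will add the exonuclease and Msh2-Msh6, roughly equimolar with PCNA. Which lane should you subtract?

Most of you will choose the four-protein lane. With budding yeast proteins, however, slightly more Msh2-Msh6 than PCNA all but silences that lane's strand displacement, so subtracting it hides nuclease activity. Whether your fly proteins follow suit is something to test. Omit the exonuclease and run three lanes: the four proteins, those plus Msh2-Msh6, and those plus Msh2-Msh6 with PCNA comfortably above it. Watch both band strength and the lagging, flapped fragment. If product comes, goes and comes again, try subtracting the middle lane first.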